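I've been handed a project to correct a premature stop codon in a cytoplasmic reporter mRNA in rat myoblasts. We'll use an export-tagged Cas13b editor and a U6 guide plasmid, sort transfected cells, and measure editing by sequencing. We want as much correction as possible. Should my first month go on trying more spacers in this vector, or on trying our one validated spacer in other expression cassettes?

Most people would worry about transfection efficiency in myoblasts, but sorting removes the untransfected cells. I'm less comfortable that the plan stops checking once the parts are inside the cell. There is still an internal border to cross, and a part that doesn't cross it gets blamed for poor activity. I remember that darkness can strand a chloroplast protein before it reaches its membrane, probably because the necessary proton gradient fades.

My likely straggler is the guide. Human cells keep U6 guides chiefly nuclear, regardless of the protein's export tag. If rat cells do too, every new spacer would inherit that handicap, and I'd underrate the editor.

I'll try cassettes first, starting with U1, whose capped, exported guides improve editing in human lines. I need its promoter, adenosine at +1, my guide in place of the snRNA body with no Sm site or stem-loop 4, and the native downstream region and 3′ box. I'll compare editing against U6 and run RNA FISH with the editor present, which should show more cytoplasmic guide if the benefit carries over.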